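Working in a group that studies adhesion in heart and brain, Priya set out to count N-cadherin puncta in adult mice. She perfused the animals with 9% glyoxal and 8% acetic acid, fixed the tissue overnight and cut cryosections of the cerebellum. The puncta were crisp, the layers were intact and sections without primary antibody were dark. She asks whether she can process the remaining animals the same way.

Priya can go ahead. This recipe causes trouble in heart muscle, where the acid suppresses intercalated disc staining and the strong mixture leaves fibers shrunken and brittle. For ventricular sections, we would start her on plain 3% glyoxal in PBS. Her sections are cerebellum, however, and acidified glyoxal is an effective fixative for brain. Using the same antibody as her cardiac colleagues gives her no reason to change it, and her images and control look sound. She should keep fixation and imaging settings constant and count the puncta as planned.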